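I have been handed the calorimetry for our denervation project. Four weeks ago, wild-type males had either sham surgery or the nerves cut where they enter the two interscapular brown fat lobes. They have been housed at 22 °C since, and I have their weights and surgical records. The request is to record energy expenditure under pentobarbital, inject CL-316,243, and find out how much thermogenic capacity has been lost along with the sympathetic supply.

My most important step is to establish how far the nerve loss extends, because that decides whether I can trust an anesthetized reading. With sympathetic loss throughout the body, pentobarbital can blunt the CL response despite healthy brown fat, probably because the heart and lungs cannot raise oxygen delivery enough. Such animals need to be recorded awake. These cuts were made at the fat pad, however, so the nerves serving the heart and lungs are intact. I can use pentobarbital as requested and benefit from traces free of movement. Cutting the nerves also leaves the adipocytes with the β3 receptors and Gs signaling that CL requires.

Here is what I will do.

1. I will weigh the mice and alternate sham and denervated animals across chambers and times of day.
2. I will give pentobarbital at our approved dose, confirm anesthetic depth, and watch breathing.
3. I will put each mouse in a chamber at 33 °C, since anesthetized mice cool readily, and record until the baseline is steady.
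4. I will inject CL at 1 mg/kg subcutaneously and follow energy expenditure (EE) to its plateau.
5. I will average a common plateau window, subtract each animal's baseline, and fit `induced EE ~ surgery + body mass`. They are all males, so I need no sex term.
6. I will collect and weigh the depots, then measure UCP1 and respiratory chain proteins. Respiration in freshly digested tissue will help me tie any deficit to the fat itself.

At 22 °C, the sham pads have been receiving a cold-driven nerve signal that the cut pads have missed, so I expect a real tissue difference. A short stay in the warm chamber will not erase it. Other depots also respond to CL, so I will report the outcome as the effect of interscapular denervation on whole-animal capacity at this housing temperature.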